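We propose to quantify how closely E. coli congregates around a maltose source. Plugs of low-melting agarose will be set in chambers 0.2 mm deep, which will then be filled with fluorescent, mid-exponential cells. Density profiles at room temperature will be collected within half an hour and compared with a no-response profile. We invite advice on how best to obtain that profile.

Review: The choice matters because the region of interest borders a solid that is installed before the sample. Filling a chamber doesn't guarantee exchanging the fluid along such a border. Where some remains, occupancy reflects mobility as well as preference, and a fair null must remove the preference alone.

The tempting choice would be cells without flagella. These can be virtually absent next to a plug, reaching bulk density only farther out, probably because they diffuse too slowly through fluid left behind at loading. Against them, simple arrival at the gel would be scored as attraction to maltose. Using their front to mark the edge would also shift every distance.

The proposal should specify swimming, non-responding cells as its null. I recommend both the parent strain with buffer-only plugs and a motile mutant lacking the relevant chemoreceptor with maltose plugs, the latter also accounting for maltose metabolism. Locate the gel boundary in transmitted light. Image all conditions at one time between 15 and 30 minutes, on opposite sides of about four independent plugs. Bin at 10 µm or finer, divide each curve by its own outer plateau, and report enrichment relative to these swimming controls.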